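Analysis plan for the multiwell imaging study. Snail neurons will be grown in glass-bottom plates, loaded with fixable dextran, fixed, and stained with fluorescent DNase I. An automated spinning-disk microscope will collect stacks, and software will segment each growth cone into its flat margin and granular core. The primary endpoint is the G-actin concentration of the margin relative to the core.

The granular core contains mitochondria, which bind DNase I, as filament pointed ends do. Neither optical sectioning nor dextran normalization removes that signal. Sister wells will therefore be detergent-extracted alive in filament-stabilizing buffer, then fixed, stained, and scanned identically. For each segment, we will report the residual fraction: mean background-subtracted DNase I in extracted wells divided by that in fixed-first wells, without dextran normalization. Sparse evidence suggests this fraction will be larger in the core, making DNase I/dextran probably understate marginal enrichment. The reverse pattern would flag enrichment as possibly artifactual.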